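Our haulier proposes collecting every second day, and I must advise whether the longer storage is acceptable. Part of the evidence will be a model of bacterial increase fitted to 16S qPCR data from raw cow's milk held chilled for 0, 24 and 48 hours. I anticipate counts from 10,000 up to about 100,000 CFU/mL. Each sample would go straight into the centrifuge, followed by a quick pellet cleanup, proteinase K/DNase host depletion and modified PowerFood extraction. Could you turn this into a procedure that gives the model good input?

The words that catch my eye are "straight into the centrifuge". That packs casein down with your cells, leaving you to dissolve it with the usual brief, small dose of EDTA. For your milk, count range and extraction, a tenfold larger dose given before the spin brings 16S amplification forward by nearly two cycles. You want that stronger signal, especially at time zero, which anchors the model and should have the fewest bacteria.

**Treat the milk.** When a sample reaches its storage time, combine 45 mL with 3.0 mL EDTA (0.5 M, pH 8.0) and 2.0 mL TE buffer. The EDTA pulls calcium from the casein micelles so that they disperse. This is the change that matters most.

**Concentrate the cells.** Run the tubes at 13,000 × g and 4 °C for 20 minutes. Take off the fat, resuspend the pellet using about 1 mL of supernatant, and give it 1 minute at 16,000 × g. Withdraw liquid until 100 µL remains.

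**Release the cow DNA.** Add quarter-strength Ringer's solution (880 µL) and proteinase K (20 µL at 20 mg/mL). Allow 30 minutes at 55 °C with mixing at 350 rpm. After 5 minutes at 5,000 × g, discard the supernatant.

**Digest the remainder.** Resuspend in water (80 µL), 10X DNase reaction buffer with MgCl2 (10 µL) and DNase I (10 µL at 1 U/µL). Allow 20 minutes at 37 °C and 350 rpm, followed by 10 minutes at 85 °C for inactivation.

**Extract.** Include lysozyme, mutanolysin and proteinase K before you bead-beat.

Switching preparations partway through would put a Ct shift into the series that your model would read as a change in bacterial numbers. Add EDTA before the first spin at 0, 24 and 48 hours alike, and fit the model for your collection advice to those readings.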